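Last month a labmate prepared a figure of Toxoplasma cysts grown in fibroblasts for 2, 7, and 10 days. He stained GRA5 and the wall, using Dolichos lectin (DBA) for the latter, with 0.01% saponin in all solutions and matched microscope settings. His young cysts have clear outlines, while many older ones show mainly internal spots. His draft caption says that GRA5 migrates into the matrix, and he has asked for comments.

The caption is premature, because his buffers alone could produce this picture. Cysts change in detergent sensitivity as they mature, and prolonged contact with even this little saponin can remove GRA5 from older rims. Matching the settings cannot correct that loss.

The decisive repeat uses a single 10-minute exposure to 0.01% saponin, after fixation in 4% paraformaldehyde for 10 minutes and quenching in 0.1 M glycine. All subsequent blocking, antibody, lectin, and wash solutions must lack detergent. If mature rims are now preserved, he should withdraw the migration claim.

His pulsed day-2 cysts will probably show no DBA, so he must find cysts under transmitted light and verify them with a bradyzoite marker. At each age he should also run his original treatment, for wall access, and continuous 0.2% Triton X-100, as an extraction control. The revised figure should report the fraction of imaged cysts with peripheral GRA5 under each treatment.

He should not call the matrix empty if it looks dark after the pulse, since antibody may not have reached it.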